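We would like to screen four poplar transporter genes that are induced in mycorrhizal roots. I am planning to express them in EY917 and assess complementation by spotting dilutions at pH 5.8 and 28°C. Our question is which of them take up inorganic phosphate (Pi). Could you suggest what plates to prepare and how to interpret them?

Most people would start with Pi-only plates and reject whatever fails. Yet eucalyptus EgPT8 fails that test and visibly outgrows the empty vector once 1 mM glycerol-3-phosphate (G3P) is included. Whether any other protein does so remains open.

Run your Pi plates with and without G3P, adding a G3P-only plate. Carry the vector and a confirmed transporter throughout, and compare on days three and six. An equal benefit on G3P alone leaves the substrate unsettled. Reject only genes giving no benefit while controls behave, and take those whose benefit depends on Pi forward to tracer uptake.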